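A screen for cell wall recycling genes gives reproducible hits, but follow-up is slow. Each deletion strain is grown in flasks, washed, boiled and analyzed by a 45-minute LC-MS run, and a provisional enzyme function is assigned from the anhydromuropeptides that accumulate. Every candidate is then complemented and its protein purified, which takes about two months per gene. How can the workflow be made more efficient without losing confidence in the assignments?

The biggest saving is to stop purifying every candidate. Use fast profiling and genetics to sort the hits, and reserve the two months of biochemistry for genes that suggest a new activity.

I would organize it this way:

- Triage by sequence, signal peptide, predicted structure and gene neighborhood first. This flags obvious homologs, along with transporters and regulators that won't suit a simple enzyme assay.
- Grow three or four replicates in deep-well plates, harvest at matched exponential OD, and wash cold and extract in parallel. Start with 1 to 2 mL, moving to 24-well plates if signal or aeration is limiting.
- Develop a targeted LC-MS method of about 10 minutes, including UDP-linked precursors and recycling sugars. Keep the 45-minute run for isomers and unexpected profiles.
- Put wild type and known recycling mutants, such as ampG, ampD and nagZ or their equivalents, on every plate. Randomize injections and include an internal standard and pooled QC.
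- Cluster the profiles and complement in one batch with a common low-copy vector. Rescue excludes polarity and secondary mutations, while failure of a stably expressed active-site mutant to rescue supports a catalytic role. Neither identifies the reaction.

Accumulation alone can reflect an indirect effect, because anhydromuropeptides inherit the wall's composition. Losing either a periplasmic L,D-transpeptidase or a cytoplasmic L,D-carboxypeptidase can shift them from tripeptide toward tetrapeptide. For such hits, accumulating UDP-MurNAc-tetrapeptide points to the carboxypeptidase, while loss of 3-3 cross-links in digested sacculi points to the transpeptidase. These patterns may vary between species, especially with redundant enzymes.

Test pathway position for the best candidates with a double mutant lacking the uptake permease AmpG, analyzing cells and supernatant. An anhydromuropeptide difference from the ampG single mutant suggests action before import, since losing a cytoplasmic enzyme should no longer matter. Rescue by a characterized enzyme from another species is also strong evidence.

Before purifying, incubate lysate from an overexpressing strain with extract from the deletion mutant, which is a ready source of the presumed substrate. Look for substrate loss and product formation against an empty-vector control. If background activity interferes, small parallel His-tag preparations are usually enough.

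Validate the shortened workflow on a handful of genes you have already solved before switching over. Then label each assignment as profile-based, genetically supported or biochemically demonstrated, leaving reaction and compartment open when anhydromuropeptides are the only evidence.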